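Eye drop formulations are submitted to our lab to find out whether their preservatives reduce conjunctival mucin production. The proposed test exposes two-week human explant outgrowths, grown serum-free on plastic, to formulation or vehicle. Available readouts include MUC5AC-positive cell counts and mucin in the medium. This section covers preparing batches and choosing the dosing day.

1. Establish that untreated cultures still synthesize mucin before dosing. Staining and release can continue after MUC5AC transcripts disappear, and a preservative could look harmless because no production remains to suppress.

2. Compare each donor's fresh epithelium with explant-free outgrowths at days 7 and 14. Without the fresh sample, you would miss the steep early loss.

3. Determine reference-normalized MUC5AC mRNA and blot for the smear at around 500 kDa and above, per microgram loaded. These reveal losses that cell counts and smaller bands conceal.

4. Follow cellular and released mucin with UEA-1 lectin, per total cell protein and over matched intervals, because detectable secretion may still be dwindling.

5. Dose only within a period when all four readouts hold, with quantifiable transcript and a distinct smear. Supporting evidence is limited, so define acceptance limits using pilot donors and replicate cultures.

6. If batches fail, as is likely in this system, change the culture conditions and requalify them. Report the formulations as not assessable, since an unchanged signal would not show that they spare production.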